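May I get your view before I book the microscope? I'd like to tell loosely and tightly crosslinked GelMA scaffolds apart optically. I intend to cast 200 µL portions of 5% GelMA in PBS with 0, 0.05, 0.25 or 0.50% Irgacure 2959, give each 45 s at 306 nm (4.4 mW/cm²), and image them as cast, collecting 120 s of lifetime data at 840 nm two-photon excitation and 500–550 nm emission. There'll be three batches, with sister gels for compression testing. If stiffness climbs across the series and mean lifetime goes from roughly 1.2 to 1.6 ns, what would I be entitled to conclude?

Since initiator and crosslinking rise together, consider first what an Irgacure molecule experiences. During your 45 s exposure, a minority split into radicals, and the rest stay in the gel. Under the microscope, two 840 nm photons supply the equivalent of 420 nm, far from its absorption band near 275 nm. Even when excited, it mostly crosses to a triplet without fluorescing. To shift your mean by 0.4 ns, it would need to supply a substantial share of the green photons, which is unlikely. Its photoproducts are less certain, but irradiated 0.50% initiator in PBS makes a quick blank.

A gelatin fluorophore, meanwhile, finds its neighbouring chains tied together, restricting the motions that dissipate its energy and plausibly lengthening its lifetime. The radicals die quickly, but the covalent network survives transfer and imaging. While waiting, the chains also cool and form helices, especially in the 0% sample, which has no initiated network. Keep samples covered, at matched temperature and waiting time, and that should contribute little.

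You could conclude that lifetime distinguishes your loosely and tightly crosslinked scaffolds and tracks their stiffness, with crosslinking the likeliest cause. That calibration applies to this formulation as cast, so swollen or cell-laden gels would need their own. I'd book the microscope.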